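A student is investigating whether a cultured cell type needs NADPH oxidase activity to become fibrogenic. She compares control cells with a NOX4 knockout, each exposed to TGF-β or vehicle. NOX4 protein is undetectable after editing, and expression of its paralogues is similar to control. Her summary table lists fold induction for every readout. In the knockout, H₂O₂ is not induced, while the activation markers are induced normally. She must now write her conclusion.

**1. What is the usual reading, and what is wrong with it?**

The usual reading treats a lost H₂O₂ rise and stable paralogues as proof of depletion, making the markers look oxidase-independent. However, fold induction discards the starting level. A NOX4 knockout can have elevated basal production that depends on NOX1. Expression of NOX1 may remain unaltered while p22phox, which serves NOX1–4, becomes more abundant. The cells may therefore never have lacked peroxide.

**2. Which measurements and experiments would settle the matter?**

The crucial one is absolute output. She should assay both genotypes with Amplex Red, with and without stimulus (for example, 24 hours of 2 ng/mL TGF-β1), and compare the four values of H₂O₂ / (mg protein × hours). Uniformly low knockout rates indicate depletion, and uniformly high ones suggest a different source.

To identify it, she should survey the NOX and DUOX family along with CYBA (p22phox), NOXO1, NOXA1, RAC1 and the partners of NOX2. Changes need immunoblot confirmation, and unchanged but detectable isoforms stay under suspicion.

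She should then expose the knockout to roughly 2.5 µM diphenyleneiodonium, looking for loss of H₂O₂ at 24 hours and of markers at 48 hours. Because other flavoproteins are also inhibited, she must monitor viability and follow up with siRNA against the candidate in the knockout. Both output and induction must decrease. A transient approach is preferable because stable double deletion can fail.

Lastly, separate and joint knockdowns in unedited cells and an additional line will show whether the overlap exists without editing.

**3. What may she conclude?**

At present, she may say that NOX4 loss alone did not block activation. Consistent results, with only joint knockdown blocking the response, would support redundancy. Independence is worth considering only if markers persist when output is shown to be suppressed. A causal role for p22phox remains a hypothesis, testable by returning it to control levels. Evidence across laboratories is inconsistent, so compensation must be checked in each cell system.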